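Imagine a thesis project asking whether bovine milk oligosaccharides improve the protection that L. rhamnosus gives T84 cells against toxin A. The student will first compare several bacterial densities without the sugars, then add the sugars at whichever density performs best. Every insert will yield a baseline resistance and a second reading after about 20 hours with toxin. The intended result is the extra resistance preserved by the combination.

These readings come from two different dose curves. Bacteria alone protect weakly and do best near 10⁷ cfu/mL. With the sugars, they do best at a starting 10⁵, exceeding the sum of the separate effects, and give no protection above 10⁷. Choosing from the first curve thus overshoots the second peak a hundredfold.

Both curves must therefore be measured together. Run tenfold inocula from 10⁴ to 10⁸, with and without 5 mg/mL oligosaccharides, directly on the monolayers in antibiotic-free medium. Add toxin after 2 hours. Include toxin-only and sugar-only controls, with 20% MRS broth as a positive reference. At each density, calculate the percentage of baseline resistance retained and subtract the bacteria-only value from the combination's.

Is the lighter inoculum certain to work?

No. The peak is established for one strain on T84 cells, and nobody knows why heavy inocula fail. The series checks it for your culture. If only the reference protects, revisit the sugar dose or pairing. Otherwise, confirm the density at which the combination protects best and make the thesis comparison there.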